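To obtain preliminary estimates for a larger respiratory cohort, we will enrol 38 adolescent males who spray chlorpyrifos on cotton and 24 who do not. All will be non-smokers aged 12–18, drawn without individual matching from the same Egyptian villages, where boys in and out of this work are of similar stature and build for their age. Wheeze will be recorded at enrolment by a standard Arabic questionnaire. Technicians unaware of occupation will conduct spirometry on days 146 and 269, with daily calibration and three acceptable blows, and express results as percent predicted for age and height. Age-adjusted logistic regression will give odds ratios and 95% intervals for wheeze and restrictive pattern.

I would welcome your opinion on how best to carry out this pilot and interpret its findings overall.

The design suits a pilot, and the age-adjusted analysis can proceed as planned. Omitting height and weight would confound the odds ratios only if body size differed between groups, but these boys are similarly built for their age, and percent predicted already accounts for height. Extra covariates would mainly destabilise a small model.

Define restrictive pattern beforehand, for example FVC below 80% predicted with a normal FEV1/FVC ratio. Analyse each visit separately, and report counts and mean lung function alongside the odds ratios. With 62 participants, intervals will be wide, so a nonsignificant result will not exclude harm. Use the prevalences, variability and dropout to size the larger cohort.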